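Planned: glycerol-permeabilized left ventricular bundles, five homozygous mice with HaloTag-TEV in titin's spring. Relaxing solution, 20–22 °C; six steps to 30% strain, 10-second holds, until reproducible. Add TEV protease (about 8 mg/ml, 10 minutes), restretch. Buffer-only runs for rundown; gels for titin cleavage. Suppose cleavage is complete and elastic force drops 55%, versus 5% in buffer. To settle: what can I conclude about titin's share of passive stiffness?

Let's put the two runs side by side. Both have the same preconditioning, stretches and waiting time, so rundown should largely cancel. What differs is the protease, and we should ask whether it does anything besides cutting the engineered site.

At 8 mg/ml we have roughly 0.3 mM enzyme, which is a lot. But TEV recognises an extended sequence, ENLYFQ followed by G or S, and has only ten minutes at room temperature. To explain much of this drop, it would have to sever a major load-bearing component such as collagen, whose triple helix resists even most broad-specificity proteases. That is unlikely. Its osmotic contribution is also small, provided it comes in a compatible buffer. Wild-type bundles given TEV would confirm this directly, but we have little reason to expect appreciable softening.

Next, does cutting remove titin's whole contribution? The mice are homozygous and cleavage is complete, so essentially every spring is interrupted. Some linked structures may unload too, which means we are measuring the force that depends on intact titin, without assuming perfectly independent springs.

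We retain 45% of the force against 95% in buffer, so the corrected loss is 1 − 0.45/0.95, or about 53%. We can conclude that titin accounts for roughly half of passive elastic force at the strain measured, and about half of stiffness if the force–strain slope falls similarly. The remainder comes from extracellular matrix and other surviving structures. We should report this for permeabilized bundles at 20–22 °C and by strain step, since collagen's share grows with stretch.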